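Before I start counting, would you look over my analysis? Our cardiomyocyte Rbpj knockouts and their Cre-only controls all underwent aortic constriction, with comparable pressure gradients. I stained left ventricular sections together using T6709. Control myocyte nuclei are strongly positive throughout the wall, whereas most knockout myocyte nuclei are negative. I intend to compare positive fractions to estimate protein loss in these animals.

T6709 signal in tissue appears to depend on Notch activation as well as on RBPJ being present. That causes trouble in unstressed adult heart, where controls are almost blank and a total-RBPJ antibody such as D10A4 is needed to demonstrate deletion. All your animals had pressure overload, a condition in which T6709 stains well, and your controls bear that out. You can count the slides you have.

Sample equivalent regions of the left ventricle with the genotypes concealed. Use the same rules for identifying myocyte nuclei and the same positivity threshold throughout. Obtain a positive fraction for each mouse, average within genotype, and estimate loss as 1 − (knockout positive fraction ÷ control positive fraction). Dividing by the control value allows for nuclei that fail to stain despite an intact gene. State the clone and the surgery in your legend.

Reports on this antibody are not consistent from lab to lab, so check as you score that each control heart stains across the regions you sample.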